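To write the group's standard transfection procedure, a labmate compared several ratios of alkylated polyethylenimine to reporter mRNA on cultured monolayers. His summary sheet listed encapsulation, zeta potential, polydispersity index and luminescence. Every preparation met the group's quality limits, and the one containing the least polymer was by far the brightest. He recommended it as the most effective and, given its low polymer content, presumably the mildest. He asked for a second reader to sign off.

I would hold off signing until the sheet shows diameters and measured viability. Micron-sized aggregates can pass all three quality checks, including a charge above +40 mV. They tend to form when there is enough of this polymer for binding but too little for dispersion. Because they probably sediment onto cells, his brightest condition could also be his harshest.

The instrument files that supplied polydispersity should already contain size, so he can start there. He should confirm it at the working complexation time, covering roughly twofold, fourfold and eightfold the binding plateau with equal RNA.

If his favorite is oversized, he should mix it side by side at pH 7.4 and 5.4, changing no quantities, and add buffer-only and polymer-only wells. Aggregation is implicated if acid restores both small size and cell health. This is suggestive evidence, because pH may have other effects.

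The procedure should specify whichever dispersed, well-tolerated ratio performs best in the downstream assay. Few systems have been examined this way, so he should recheck each new carrier.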